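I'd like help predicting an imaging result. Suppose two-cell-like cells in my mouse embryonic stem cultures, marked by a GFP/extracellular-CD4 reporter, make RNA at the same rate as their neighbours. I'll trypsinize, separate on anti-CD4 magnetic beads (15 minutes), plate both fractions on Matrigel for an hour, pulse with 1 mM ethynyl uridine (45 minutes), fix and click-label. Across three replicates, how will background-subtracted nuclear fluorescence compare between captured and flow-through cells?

Only the captured cells will carry antibody-coated beads into the pulse, so it is worth asking whether capture itself could alter their transcription. For that to matter, bead binding would have to trigger substantial signalling or leave the cells in worse condition. The reporter uses the extracellular part of CD4 as a handle, without the cytoplasmic tail that signals through Lck, and 15 minutes of binding is mild. The larger disturbances, trypsinization and reattachment, are shared by both fractions, as is the hour of recovery. I would not expect the beads to create a difference.

Given equal rates of RNA synthesis, captured and flow-through cells should show about the same background-subtracted nuclear fluorescence. A 45-minute pulse at 1 mM should label both well above a no-EU control, with most of the signal still nuclear. Individual cells will vary widely, partly with cell-cycle stage, but the distributions should largely overlap. Across the three replicates, the captured-to-flow-through ratio should scatter around one, with no consistent direction.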